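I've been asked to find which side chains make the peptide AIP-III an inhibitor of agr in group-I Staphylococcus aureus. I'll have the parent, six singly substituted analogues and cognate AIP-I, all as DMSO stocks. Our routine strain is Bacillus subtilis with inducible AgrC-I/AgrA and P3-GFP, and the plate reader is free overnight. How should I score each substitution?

Every comparison hangs on the parent behaving as advertised, yet its reputation comes from a different cell than the one I'd use. A relocated receptor needn't interpret its ligands the same way.

Indeed, in Bacillus, AIP-III alone activates, reaching some 70% of the AIP-I response, and an inhibitory analogue can activate too. The explanation is unknown. I could easily credit a substitution with turning an inhibitor into an activator when it had changed nothing important.

So this receiver can't be trusted to give me native directions or magnitudes. I'll check its window with vehicle and saturating AIP-I, since basal AgrA activity may leave only about twofold. I'll put the parent on every plate and titrate each analogue alone and against AIP-I, treating those curves as provisional. With just seven peptides, I can repeat the competition curves in an S. aureus reporter, and score each substitution by its shift from the parent there.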